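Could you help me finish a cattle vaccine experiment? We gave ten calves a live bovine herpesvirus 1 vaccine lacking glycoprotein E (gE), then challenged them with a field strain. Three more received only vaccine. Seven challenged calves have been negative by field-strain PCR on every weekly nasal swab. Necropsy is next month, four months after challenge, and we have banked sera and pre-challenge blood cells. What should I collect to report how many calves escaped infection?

Collect live lymph node cells and fixed tissue as well as PCR samples, including trigeminal ganglia. A calf that quickly contained infection could pass every PCR. Only the field strain makes gE, so look for that protein and immune memory of it.

Stimulate retropharyngeal node cells overnight with overlapping gE peptides the vaccine cannot encode, adding costimulation and a secretion inhibitor. Measure cytokine-positive T cells, subtract the medium-only percentage, and set your cutoff above vaccine-only calves and pre-challenge cells.

Stain tonsil and node sections for gE, scoring blind against uninfected, vaccine-only and field-infected tissue. Test T cells even when sections are blank, because memory can outlast protein. Run the routine gE antibody ELISA too.

Report three groups: calves with confirmed shedding, calves with only reproducible traces, and calves negative on every valid assay without an antibody boost. Call the middle group probable controlled or cleared infection, and leave borderline cases indeterminate.

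This approach rests on limited SIV evidence, so check it on your shedders and controls. Even wholly negative results cannot prove that a calf escaped infection.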